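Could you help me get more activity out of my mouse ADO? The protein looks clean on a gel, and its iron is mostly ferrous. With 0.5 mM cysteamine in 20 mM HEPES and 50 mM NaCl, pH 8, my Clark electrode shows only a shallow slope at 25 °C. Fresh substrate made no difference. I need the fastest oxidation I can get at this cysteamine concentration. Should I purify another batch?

Even healthy mouse ADO oxidizes cysteamine slowly in plain buffer, and concentrated glycerol specifically activates it, probably by promoting bidentate substrate binding at the iron. Before repurifying, include 1.376 mL of 80% glycerol in a 2 mL reaction, keeping buffer and salt concentrations unchanged. That gives 55% and should increase your rate around sixfold. Storage-buffer carryover is too little, and sucrose, PEG-200 and BSA are inhibitory. The effect isn't widely confirmed, so compare air-equilibrated 0, 40 and 55% mixtures, each calibrated and blanked. Check hypotaurine formation, then standardize on the best.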